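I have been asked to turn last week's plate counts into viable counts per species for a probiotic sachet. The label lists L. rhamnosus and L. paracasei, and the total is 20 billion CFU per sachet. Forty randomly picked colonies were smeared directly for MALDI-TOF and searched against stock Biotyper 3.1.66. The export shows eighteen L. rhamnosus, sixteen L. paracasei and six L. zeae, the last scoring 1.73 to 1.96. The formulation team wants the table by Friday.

A quick tally would probably understate L. rhamnosus and assign 3 billion CFU to a species that is not there. With this preparation and library, weak L. zeae calls from supplements are usually L. rhamnosus. Its thirteen reference spectra do not guarantee a match, so I have no reason to default to the poorly represented L. casei.

I need those six identities before doing the arithmetic. I will respot them with 70% formic acid and run L. rhamnosus primers known to exclude L. zeae and L. casei. Those two species and L. paracasei will be my negative controls, with L. rhamnosus as the positive. I will confirm positives independently. Negatives with amplifiable DNA will get L. casei and L. paracasei assays, followed by genome sequencing if needed.

Each species count is the total multiplied by its share of picks. For L. rhamnosus, 18/40 gives 9 billion CFU, whereas 24/40 would give 12 billion if all six are confirmed. Both estimates carry sampling error. Since the expectation rests on one laboratory's experience, I will move no colonies between columns before confirmation.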